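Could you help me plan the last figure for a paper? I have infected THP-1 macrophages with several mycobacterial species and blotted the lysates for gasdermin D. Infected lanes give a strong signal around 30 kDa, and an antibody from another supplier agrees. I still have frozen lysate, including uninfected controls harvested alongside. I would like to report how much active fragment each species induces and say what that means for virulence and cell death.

Your antibodies support the conclusion that the signal comes from gasdermin D, but they leave open which fragment it is. These infections can yield two products at 30–32 kDa, both visible with different antibodies, and only one runs with the pore-forming fragment. Counting both inflates your value by a factor of 1 + (other band/matching band). If that proportion varies among species, even your ranking could change.

First, generate the canonical fragment for comparison. Prime differentiated THP-1 cells for four hours with LPS at 100 ng/mL, add nigericin at 20 µM for 30 minutes, and lyse them. The whole figure depends on this lane.

Next, rerun your frozen samples beside it on 12% Bis-Tris gels, loading 20 µg each. Use a long run and a short exposure to reveal a gap of 1–2 kDa.

Then find the band that migrates with the reference. It will probably be the upper one, although that pattern has little replication and needs confirming on your gel. Do not presume that a solitary band is correct. When unsure, add reference to the sample and see which band strengthens. One well-resolved, aligned band needs only ordinary densitometry.

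For that band alone, calculate fold change as infected band/actin divided by uninfected band/actin. Where the control is indistinguishable from background, give the normalized intensity instead. List the neighboring band separately as unassigned, without calling it inactive.

For virulence, make sure your panel includes a nonpathogen such as M. smegmatis, which can also elicit both products.

For death, compare dye uptake with and without gasdermin D knockout or inhibition, checking that the cells take up comparable numbers of bacteria. Any inhibitor must still protect against LPS plus nigericin after an incubation as long as your infection. Until then, label the figure as cleavage, which can occur without causing death.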